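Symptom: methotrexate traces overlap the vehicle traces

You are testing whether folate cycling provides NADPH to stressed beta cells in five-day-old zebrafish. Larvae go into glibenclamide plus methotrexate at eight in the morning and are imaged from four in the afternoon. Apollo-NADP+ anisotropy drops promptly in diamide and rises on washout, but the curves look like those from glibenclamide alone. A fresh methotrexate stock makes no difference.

**Likely cause.** Day-long methotrexate may inhibit NAD kinase, preventing stress from building the extra NADP+ that folate blockade would leave oxidised.

**Fix.** Keep 20 µM glibenclamide on for all eight hours so that adaptation develops, but withhold the 50 µM methotrexate until one hour before imaging. Stagger the larvae. Run 10 to 15 each for late methotrexate, late vehicle, co-treatment, unstressed controls and a final hour of 200 µM UK5099, which should slow recovery.

Record baseline for five minutes, 10 mM diamide for five and washout for ten. Fit these separately, leaving the endpoint unconstrained. Subtract anisotropy at 5 minutes from anisotropy at 20 minutes, and separately time half of each larva's own recovery.

**What to expect.** Late methotrexate should leave stressed larvae below baseline with little change in half-time. Co-treatment should remove this deficit.

**Before concluding.** Check that resting anisotropy and diamide responses match across groups and that an unresponsive sensor stays flat. The kinase explanation is inferred, so test it by measuring NADP pools.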